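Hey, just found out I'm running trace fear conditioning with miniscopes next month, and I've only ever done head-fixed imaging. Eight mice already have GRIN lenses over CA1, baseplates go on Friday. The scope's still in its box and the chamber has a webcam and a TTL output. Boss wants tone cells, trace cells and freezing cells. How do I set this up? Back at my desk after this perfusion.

Unbox the scope before Friday, because you need its live image to position the baseplates. Then work in this order:

1. Baseplate at the focal plane with the clearest cells and vessels, with the focus adjustment mid-range.
2. Record chamber TTLs and scope frame pulses on one acquisition board, and put a TTL-driven LED in the webcam's view, hidden from the mouse.
3. Habituate for five days with the scope and a commutator or supported cable. Start at 20 frames per second and the lowest usable LED power.
4. Rehearse everything, checking for dropped frames during shocks and cable movement that confuses freezing scores. Film unconditioned mice from the side with and without the scope. A burdened mouse may prop it on the floor or wall, making rest and freezing indistinguishable even by eye. If you see propping or extra immobility, lighten or counterbalance the load and recheck before conditioning.
5. Condition with a three minute baseline and five to seven trials, each a 20 second tone, 20 second trace and 2 second, 0.5 mA shock, about three minutes apart.
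6. Test the next day in a different context with eight to ten tones.

Extract cells with Minian or CaImAn, and test responses against circularly shifted data. The main trap is that tone, trace and freezing overlap, and CA1 also codes position and speed, so fit them together in one regression. Freezing between trials helps separate them, and a tone-only session before conditioning shows which responses are learned. Take one mouse through to analysis before running the other seven.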